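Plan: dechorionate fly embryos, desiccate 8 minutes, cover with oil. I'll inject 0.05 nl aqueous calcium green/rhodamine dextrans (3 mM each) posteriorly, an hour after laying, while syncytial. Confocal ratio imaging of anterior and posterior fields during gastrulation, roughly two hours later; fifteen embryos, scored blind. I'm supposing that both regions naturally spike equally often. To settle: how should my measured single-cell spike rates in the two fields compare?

Your two fields differ in their distance from the injection, so anything that stays local to it would not cancel, however many embryos you score. The puncture is one candidate, since wounding admits calcium. However, a fine needle wound normally seals within minutes, and you are adding only about 0.5% to an embryo of roughly 10 nl. To bias your counts, the disturbance would have to last two hours and appear in cells that did not exist when you injected. That is unlikely where cellularization proceeds normally, although embryos with persistent leakage or a damaged posterior epithelium should be excluded.

Unequal dye loading deserves more thought. The rhodamine ratio corrects brightness for dye amount, but it cannot correct extra calcium buffering where indicator is abundant, or missed events where it is scarce. The question is therefore whether a severalfold gradient survives until the cells close. For common dextrans of 10 to 70 kDa, I would roughly estimate cytoplasmic diffusion at 15 to 30 μm² per second. Along a 500 μm embryo, the slowest part of the gradient decays with a time constant of length squared divided by π² times the diffusion coefficient, or about 15 to 30 minutes. You have over an hour before cellularization starts, and the forming cells remain open basally for much of the following hour. That should leave only a modest difference around a mean of roughly 15 μM, too small to change the counting of clear spikes much. An unusually large dextran would mix more slowly, which you would see in the raw rhodamine intensities.

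Given your assumption of equal natural activity, you should measure approximately equal anterior and posterior spike rates. Express them per cell per minute actually observed, since gastrulation carries cells through the fields. Injecting posteriorly this early should not produce a substantial regional bias.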